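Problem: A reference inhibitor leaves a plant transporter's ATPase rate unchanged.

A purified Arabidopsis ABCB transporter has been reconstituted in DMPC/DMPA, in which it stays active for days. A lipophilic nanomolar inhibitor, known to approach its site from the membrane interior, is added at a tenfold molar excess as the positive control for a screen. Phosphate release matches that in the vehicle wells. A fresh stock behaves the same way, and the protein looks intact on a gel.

Repeat the assay in unsaturated lipids modeled on the transporter's home membrane before replacing any more reagents. A stable, active protein can still respond poorly to a membrane-delivered inhibitor in DMPC/DMPA. It may take some 30 times more compound, perhaps because little gets in among the chains, so vehicle-like rates at tenfold excess are unsurprising.

1. Make the old and new liposomes with equal lipid-to-protein ratios.
2. Dose each from 1:1 through at least 300:1, allowing one hour at room temperature before adding ATP. Express rates relative to each preparation's vehicle wells.
3. Work out the upper limit on membrane drug content as R/(R + L), where R and L are the inhibitor and lipid ratios to protein. At L = 200, the top dose reaches 60%, and apparent inhibition could be membrane damage.
4. Run the screen in the mixture that retains basal turnover and responds to a small dose.

The size of this effect has little evidence behind it and may differ for plant proteins. Let the paired titrations set your control dose.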